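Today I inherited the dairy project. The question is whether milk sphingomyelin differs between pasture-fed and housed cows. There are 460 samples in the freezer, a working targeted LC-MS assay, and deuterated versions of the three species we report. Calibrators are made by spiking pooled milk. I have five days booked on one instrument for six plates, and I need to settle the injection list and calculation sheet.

The routine choice would be to calibrate once and let the deuterated compounds absorb any changes. That assumes the analyte-to-standard ratio holds for five days, and with sphingolipids it may not. My results would be multiplied by roughly the current slope over the original slope, so a 15% slope increase becomes a 15% overestimate. One averaged curve would preserve that trend. What matters most is having a curve near every sample.

First, I will give each plate a complete calibration series, space these evenly, and add one at the end. I will randomise both feeding groups across the sequence.

Second, I will spread six pooled milk quality controls through each plate and include blanks.

Third, I will fit every series on its own as R = a + bC, with R the area ratio, C the added concentration, and weights of 1/C. This is exploratory work, so a curve passes with r² above 0.99 and at least six standards within 25% of nominal.

Fourth, my sheet will match each sample and control to the passing curve nearest in injection time. Because milk already contains sphingomyelin, the intercept includes the pool's own lipid, and subtracting it would understate my results. I will use C = R/b, after confirming that blanks are negligible. With an analyte-free matrix I would use C = (R − a)/b.

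Fifth, I will plot slopes and control concentrations against time, and calculate the controls' coefficient of variation using both the opening curve and the nearest curves. I need no trend, no steps and at most 25%. Comparisons lacking that support get repeated as interleaved replicates next to a new curve.

I cannot predict whether milk extracts will drift, or which way, because the cause is unsettled. Only steady slopes and controls would justify pooling the curves. LOESS smoothing of the controls is another option, and I have no evidence that it is worse.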